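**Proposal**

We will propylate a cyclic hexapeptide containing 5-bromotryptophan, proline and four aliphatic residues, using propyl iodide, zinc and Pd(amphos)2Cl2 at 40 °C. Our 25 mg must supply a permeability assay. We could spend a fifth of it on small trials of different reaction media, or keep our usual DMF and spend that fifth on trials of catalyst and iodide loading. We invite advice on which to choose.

**Review**

The second option assumes that the substrate is available to react. When a compound dissolves sparingly, its supply to the solution may set the pace, and adding more of everything else probably does little beyond feeding side reactions.

This uncharged, hydrophobic ring might be such a compound in DMF. If so, every loading could disappoint, and you would have spent 5 mg concluding that the ring cannot be alkylated.

I favour the media trials. Linear hydrophobic bromotryptophan pentapeptides that dissolve badly in DMF give low conversion and much debromination, and extra reagents are no dependable rescue. Their coupling tolerates DMSO, and limited evidence favours DMF-rich blends over pure DMSO. Whether your macrocycle follows suit is unknown, so inspect its dissolution at the working concentration first. Unless DMF dissolves it readily, compare anhydrous 3:2 and 3:1 DMF/DMSO with DMF alone at fixed loadings. Quantify product, bromide and debrominated peptide individually. If solubility is the obstacle, the blends should raise the first at the expense of the other two.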